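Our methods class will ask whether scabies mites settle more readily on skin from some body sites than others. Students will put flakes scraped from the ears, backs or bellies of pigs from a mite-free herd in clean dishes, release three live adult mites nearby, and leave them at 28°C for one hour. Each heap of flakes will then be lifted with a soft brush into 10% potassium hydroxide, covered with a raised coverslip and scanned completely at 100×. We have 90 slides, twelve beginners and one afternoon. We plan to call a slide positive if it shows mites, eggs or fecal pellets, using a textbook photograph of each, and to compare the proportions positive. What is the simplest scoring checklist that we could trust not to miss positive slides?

My first instinct is to keep all three signs, as I would for a diagnostic scraping. But eggs and pellets are useful there because mites have lived in the skin for days or weeks. These flakes come from mite-free pigs, so any sign must arrive with three adults during a single hour.

Could I still miss a positive by looking only for mites? A female lays just a few eggs a day, normally within a burrow, so I would expect few here, although a pellet is possible. If the mite that left either is still in the heap, the slide is already positive. If she has walked away, she visited but did not settle. Meanwhile, beginners could easily mistake dirt for pellets and bubbles for eggs, and if ear scrapings are dirtier, that could create a false difference between sites.

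Might a mite be present but invisible? An hour is enough to start digging into a flake, but potassium hydroxide clears keratin while sparing the cuticle. The raised coverslip prevents crushing, an adult of roughly 0.2 to 0.4 mm is conspicuous at 100×, and a complete scan leaves no area unsampled. I also needn't teach larvae or nymphs, since eggs take days to hatch.

What about the transfer? A mite could cling to the brush or remain on the dish. That is a plausible way to lose a true positive, but searching for eggs and pellets would rarely rescue it, whereas a direct look would.

Would time pressure make the scans incomplete? With 90 ÷ 12 = 7.5, each student has seven or eight slides, which seems comfortable for an afternoon with one target.

So I would use a one-item checklist: is there at least one adult mite, recognizable by its rounded body and short legs? I would keep the mite photograph and drop the other two. I expect this to catch virtually every slide carrying a settled mite, and I am quite confident of that. My one precaution would be to inspect the brush and the spot beneath each heap under magnification after lifting it.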